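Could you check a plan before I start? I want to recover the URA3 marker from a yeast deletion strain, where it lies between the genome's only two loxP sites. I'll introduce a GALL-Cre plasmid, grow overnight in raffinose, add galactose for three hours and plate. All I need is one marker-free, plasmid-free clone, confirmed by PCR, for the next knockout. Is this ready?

The usual worry with Cre is rearrangement between old loxP scars, but your strain has no others.

You do have a weakened component serving as an off switch, and such components often keep working a little. A plant receptor redesigned for a new chemical, for example, still answers weakly to its original hormone. Likewise, GALL leaks more in raffinose than the far stronger GAL1, probably because truncation splits the Gal4 site pair needed for full Gal80 repression. Some of your cells may well lose URA3 overnight.

That misleads only when the timing of excision, or its dependence on galactose, matters. You want just the final clone, and early excision leaves exactly the same DNA as late excision. Keep GALL, induce and plate as planned, then pick a colony that has lost marker and plasmid and run your PCR.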